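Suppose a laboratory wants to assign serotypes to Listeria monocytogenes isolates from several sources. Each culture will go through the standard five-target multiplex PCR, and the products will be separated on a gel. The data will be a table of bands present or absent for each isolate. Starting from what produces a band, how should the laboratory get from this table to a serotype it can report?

1. A band shows that a gene is present. A serotype is defined by O and H antigens. The key connects the two only while marker genes and antigens occur together.

2. Ordinarily, 1/2b, 3b and 7 strains give prs plus LMOf2365_2059. A 4b strain gives those two plus LMOf2365_1900, and a 1/2a strain gives prs plus lmo0737.

3. Take LMOf2365_1900 away from the 4b pattern and the 1/2b pattern remains. This is what 4b strains of sequence type (ST) 782 show. Likewise, some 1/2a strains lack lmo0737 and carry LMOf2365_2059, so they show it too.

4. It follows that the number of 1/2b profiles equals the real members of that group plus the misread 4b strains plus the misread 1/2a strains. The share contributed by the last two terms isn't established, so no correction factor can be applied.

5. The PCR has read the genes correctly. Repeating it, repurifying the culture or searching a genome for the same targets must therefore return the same answer. Record profile and serotype separately, and seek evidence that doesn't depend on those markers.

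6. Ancestry is one such kind of evidence. Accept the profile if the isolate is independently placed in an established 1/2b clone, such as ST5. Otherwise, sequence it and cluster it with references of known serotype by core-genome multilocus sequence typing, ignoring the software's PCR-serogroup output.

7. The antigens are the other kind. O antigens separate 4b from 1/2b, and H antigens separate 1/2a from 1/2b, so agglutination or ELISA needs both sets of antisera. Include known 1/2a, 1/2b and 4b controls, and repeat the test if they fail.

8. Both routes correct the error and agree, so either will do. Begin with clinical or outbreak isolates, unfamiliar genotypes and those from water or wildlife. Report whatever remains unverified as "1/2b PCR profile, serotype unconfirmed."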